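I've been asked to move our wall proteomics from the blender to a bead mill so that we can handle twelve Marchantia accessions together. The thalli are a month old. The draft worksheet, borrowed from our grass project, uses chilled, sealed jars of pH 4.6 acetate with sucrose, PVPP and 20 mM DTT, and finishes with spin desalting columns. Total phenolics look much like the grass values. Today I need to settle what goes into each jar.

DTT is the only reductant here, and at pH 4.6 hardly any of it is reactive thiolate. I should expect Marchantia to brown badly whichever machine breaks it, regardless of those grasslike phenolic readings. The spin columns won't take that color out. Each jar therefore gets 10 mM TCEP, which keeps reducing in acid, on top of the PVPP and 20 mM DTT before milling starts. I'll bring the buffer back to pH 4.6 after adding the hydrochloride. The best dose isn't known, so I'll try one jar first and look for a light brown extract.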